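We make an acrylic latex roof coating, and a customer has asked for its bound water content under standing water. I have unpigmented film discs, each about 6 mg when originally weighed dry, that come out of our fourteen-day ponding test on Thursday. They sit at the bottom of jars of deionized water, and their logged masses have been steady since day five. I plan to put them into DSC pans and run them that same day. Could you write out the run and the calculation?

Loading a pan and scanning at once is the usual approach, and its weakness appears when the film goes in dry with added water. Without about a week of prior immersion, up to half of the bound water can be missed. Your discs will have been submerged for two weeks and have stopped gaining mass, so that weakness does not apply. Go ahead on Thursday.

1. Leave each disc in its jar until you have tared a hermetic pan and lid. Shake off large drops, seal the disc promptly and weigh it.
2. Deduct the disc's original dry mass from its loaded mass. Call this total water W.
3. Set the instrument to 5 °C/min with limits of −60 and 60 °C. Program a heating, a cooling, a second heating and a final cooling.
4. Work from that final cooling, where free and freezing bound water crystallize separately. Their melting peaks overlap, so the heating traces cannot distinguish them.
5. Integrate the narrow peak close to −20 °C and divide its heat by the crystallization enthalpy to get free water, F. Treat the whole signal between roughly −40 and −50 °C likewise to get freezing bound water, B.
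6. With dry polymer mass m, report total bound water as (W − F)/m, freezing bound water as B/m, and nonfreezing water as (W − F − B)/m.
7. Name the enthalpy in your report. Many people use 334 J/g, although supercooled water gives off nearer 290 J/g at −20 °C, so that choice lowers F and raises total bound water.
8. Compare total bound water with the uptake in your mass log. The two should roughly track each other.

Tell the customer that the values describe unpigmented film after fourteen days in deionized water, and include its thickness and drying history so that later batches can be compared fairly.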